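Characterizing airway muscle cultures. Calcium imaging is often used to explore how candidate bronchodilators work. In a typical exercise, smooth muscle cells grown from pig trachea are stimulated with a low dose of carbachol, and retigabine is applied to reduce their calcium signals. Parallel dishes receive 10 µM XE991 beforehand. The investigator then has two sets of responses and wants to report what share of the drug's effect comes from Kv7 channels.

Simple subtraction counts everything that persists in XE991 as independent of Kv7, and can badly underestimate the channels' contribution. Where Kv7.5 is part of the channel, this dose may remove only half the current, and retigabine can more than replace the loss. Where Kv7.4 dominates, most current disappears and little can be regained.

The share should therefore be reported only after the block has been calibrated. Determine which subunits the tracheal cultures express, using quantitative PCR backed by antibody staining. Next, measure Kv7 current by voltage clamp under vehicle (Iv), blocker (Ix) and blocker with opener (Ir). A large Ix/Iv shows that subtraction is unsafe. If (Ir − Ix)/(Iv − Ix) is one or greater, retigabine has restored all the lost current despite the blocker.

Then repeat the imaging, with voltage recording, at progressively fuller block. An effect carried by Kv7 should shrink, whereas one that remains after verified, near-complete inhibition suggests a different target. Reports on this rescue conflict, and behavior in transfected or vascular cells may not carry over to pig airway, so readers should make these checks in their own tissue.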